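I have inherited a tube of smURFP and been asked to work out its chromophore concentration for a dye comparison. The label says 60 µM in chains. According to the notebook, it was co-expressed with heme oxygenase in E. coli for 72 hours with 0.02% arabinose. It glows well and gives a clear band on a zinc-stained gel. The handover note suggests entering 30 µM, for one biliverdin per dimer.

Before I enter that number, what supports it? The glow and the zinc band tell me only that some chains carry biliverdin. The fraction depends on expression level, and this culture was induced hard enough that the oxygenase probably fell behind, even over three days. My working guess is a fifth of the chains, or around 12 µM, which would make the suggested figure two to three times too high.

That guess has little replication behind it, so I need denaturing intact-protein LC-MS. I will sum across the elution of both the empty chain and the form 583 Da heavier, deconvolute, and take f = holo/(apo + holo), assuming they ionize similarly. My answer will be f × 60 µM.

If the comparison needs fully loaded protein, I should regrow at 0.002% arabinose, where I expect most chains to fill, including both sites of many dimers. I can then add tenfold excess biliverdin, repurify and remeasure. I cannot count on that treatment saturating the old, poorly loaded stock.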